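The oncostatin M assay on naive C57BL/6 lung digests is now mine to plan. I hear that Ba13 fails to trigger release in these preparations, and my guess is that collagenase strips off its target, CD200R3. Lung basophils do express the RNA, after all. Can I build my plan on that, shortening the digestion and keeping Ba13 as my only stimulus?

I can't, because the cause is unknown. Digestion is possible, but so are dose and antibody lot. RNA doesn't establish surface protein on my cells, so I'd need to test Ba13 binding before judging the receptor. Meanwhile, MAR-1 at 1 µg/mL induces oncostatin M, IL-4 and LIF where that much Ba13 doesn't. Experience varies among labs, so my first digest will get both, plus a higher Ba13 dose and matched isotypes. I'll keep the standard digestion and build around MAR-1, harvesting at 3 hours while background is low.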